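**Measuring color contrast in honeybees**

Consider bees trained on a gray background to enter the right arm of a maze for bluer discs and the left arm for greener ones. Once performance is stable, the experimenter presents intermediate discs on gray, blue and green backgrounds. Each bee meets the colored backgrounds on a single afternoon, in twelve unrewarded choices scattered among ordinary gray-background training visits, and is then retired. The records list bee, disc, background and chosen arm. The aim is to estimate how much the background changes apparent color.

An analyst who declared these shifts to be underestimates, worn down by training, would be blaming a process that had no opportunity to operate. That process needs prolonged, rewarded experience with the biasing contexts. Over thousands of trials, an illusion causes errors mainly on one side of the physical boundary, and the animal learns a criterion that offsets it. Leaving only the ambiguous stimuli unrewarded does not remove that incentive. Such designs call for a reward boundary placed at an online estimate of each context's perceptual bias, with shared decision bias excluded.

Here, each bee makes just twelve choices on colored backgrounds, and neither answer pays on any of them. All reinforcement occurs on gray, so nothing teaches her a correction for blue or green.

The standard analysis is therefore appropriate. Fit a mixed-effects probit model of arm choice, with disc color and background as predictors and a random intercept for each bee. For each background, find the disc color at which both arms are equally likely. Report its difference from the gray-background value, with a confidence interval.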